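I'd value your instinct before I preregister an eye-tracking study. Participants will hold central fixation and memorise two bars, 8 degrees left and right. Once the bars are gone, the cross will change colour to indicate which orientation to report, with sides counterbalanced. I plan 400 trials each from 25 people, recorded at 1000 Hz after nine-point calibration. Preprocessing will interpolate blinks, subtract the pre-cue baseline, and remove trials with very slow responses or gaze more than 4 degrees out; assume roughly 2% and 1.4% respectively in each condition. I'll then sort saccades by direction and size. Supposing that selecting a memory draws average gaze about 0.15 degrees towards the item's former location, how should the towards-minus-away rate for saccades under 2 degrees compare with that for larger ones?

The detail I notice is that your 4-degree cutoff lies well inside the 8-degree bar positions, so any full look back to a bar gets discarded before you sort the saccades. Could that make the bias seem to belong to small movements when it doesn't?

It would need those looks to be common, and you lose only 1.4% of trials, or five or six per person. Even if every one were a saccade towards the cued side, they would add just 1.4 net towards-saccades per 100 trials. Compare that with what the retained trials must contain. If the 0.15-degree shift comes from saccades of roughly half a degree to a degree, it takes a net excess of about 15 to 30 per 100 trials. That is at least ten times what the exclusion could hide, so it won't change the comparison of rates.

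I'd therefore expect a clearly positive towards-minus-away rate for saccades under 2 degrees, mostly in the microsaccade range below 1 degree, and a rate near zero for larger ones. People holding fixation on a cross make few saccades of 2 to 4 degrees, and those trials remain in your data for you to see. The excess should emerge roughly 200 to 600 ms after the colour change, perhaps followed by a small reversal as gaze returns to centre. I'd preregister that prediction with the exclusions as they stand.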